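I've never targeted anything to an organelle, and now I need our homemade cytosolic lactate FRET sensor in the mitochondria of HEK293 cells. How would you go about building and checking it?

I'd put two to four tandem copies of the human COX8A presequence at the sensor's extreme N terminus, since one copy often leaves large FRET sensors partly cytosolic. Use a Kozak sequence, add a short flexible linker and remove the sensor's own start codon and any export signal. Vary the codons between repeats to ease synthesis.

Transfect about 0.5 to 1 µg per 35 mm glass bottom dish, with the cytosolic version in parallel, and check after 24 to 48 hours:

- Stain with 25 to 50 nM MitoTracker Deep Red for 20 minutes. Look for matching tubules and a dark nucleus and cytosol.
- Permeabilize with digitonin, starting around 20 µM in intracellular buffer. Cytosolic signal should wash out. Protease protection in isolated mitochondria confirms import.
- Apply 0.1 to 20 mM lactate and record the background subtracted FRET ratio. Calibrate in permeabilized cells with pH clamped near 7.8, because the cytosolic curve may not transfer.
- Repeat with a nonbinding mutant. Lactate moves with protons, so pH changes can mimic a response, especially with YFP acceptors.

If targeting is poor, use less DNA, then try the Su9 presequence. If your sensor has a long flexible linker between domains, well over 30 residues, try shortening it before switching presequence, since such linkers can hinder targeting in some fusions. Recheck the lactate response afterwards. Choose moderately dim cells, and if you make a stable line, avoid lentivirus with similar CFP and YFP sequences because they recombine.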